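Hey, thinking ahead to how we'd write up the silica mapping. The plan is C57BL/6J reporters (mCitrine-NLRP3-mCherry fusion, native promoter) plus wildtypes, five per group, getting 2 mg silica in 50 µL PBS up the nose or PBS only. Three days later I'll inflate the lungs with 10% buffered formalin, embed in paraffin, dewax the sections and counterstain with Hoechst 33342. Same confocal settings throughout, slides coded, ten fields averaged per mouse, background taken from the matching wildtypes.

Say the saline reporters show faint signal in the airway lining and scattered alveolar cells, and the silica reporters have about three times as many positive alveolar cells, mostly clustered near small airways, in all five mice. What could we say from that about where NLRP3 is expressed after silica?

The native promoter makes the fusion appear where NLRP3 is expressed, and your matching wildtypes account for autofluorescence from processing and silica-induced inflammation. Could the tags impair inflammasome assembly? That might soften the IL-1β response, but fluorescence doesn't require assembly, and silica deposition, injury and priming all happen upstream, so it wouldn't plausibly create this pattern.

You could say that, three days after silica, NLRP3 reporter-positive alveolar cells are about threefold more numerous and cluster near small airways in all five mice, against a baseline of faint airway lining and scattered alveolar expression. That fits where the particles settle, and covers both recruited cells and residents increasing their expression.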